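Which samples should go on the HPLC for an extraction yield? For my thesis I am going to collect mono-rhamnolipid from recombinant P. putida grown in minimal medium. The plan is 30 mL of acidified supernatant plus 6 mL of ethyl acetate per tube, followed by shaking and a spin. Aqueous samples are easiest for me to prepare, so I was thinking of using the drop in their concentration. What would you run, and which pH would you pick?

Use pH 3, and run the clear solvent as well as the starting supernatant and the final water. Your yield is the rhamnolipid mass in that solvent divided by the mass you started with.

The aqueous drop will look excellent, because hardly any product stays in acidic water after this extraction. Unfortunately, somewhere between a third and three quarters doesn't turn up in the clear solvent either. You'll see an interphase between the liquids, and proteins there probably hold on to the product. That explanation isn't settled, and a shortage of free solvent could also be responsible.

At pH 3 you get less of this layer than at pH 1 or 6, but you should still budget for losing at least a third. Shake for 30 minutes at 250 rpm at room temperature, spin, and measure each phase's volume. Multiply those volumes by the HPLC concentrations. Don't assume you get your 6 mL back, since much of it dissolves in the water.

Even if the boundary looks tidy, save whatever is there and put the yield measured in the solvent in your thesis.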